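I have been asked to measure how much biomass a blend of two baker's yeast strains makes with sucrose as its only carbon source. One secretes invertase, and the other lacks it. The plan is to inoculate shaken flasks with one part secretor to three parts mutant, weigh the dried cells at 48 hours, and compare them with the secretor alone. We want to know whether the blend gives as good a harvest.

I should run 0, 20, 50 and 80% mutants at high and low sucrose, holding the secretor inoculum fixed, and follow every flask to its plateau. In Bacillus subtilis living on albumin, protease non-producers lower fixed-endpoint yield and can stall growth, though whether permanently is unsettled. My yeast needs its own check, since labs report differing results, including mixtures that catch up or outyield pure producers. One weighing could confuse slow growth with a small harvest. If our blend keeps pace, I'll keep it. If it catches up, I'll harvest later, and if it stays low, I'll raise the secretor share.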